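A cardiac physiologist would naturally assume that pacing cultured heart cells makes a comparison fairer. Yet it can conceal inherited differences in electrical beat duration, probably by triggering each beat before the cells' starting voltages diverge.

Yeast researchers might likewise trust a tagged fragment used to trace the prion protein Sup35. It can abolish a mutation's effect on aggregate size, possibly by attracting helper proteins that break aggregates up. In both cases, the measuring tool joins in the process.

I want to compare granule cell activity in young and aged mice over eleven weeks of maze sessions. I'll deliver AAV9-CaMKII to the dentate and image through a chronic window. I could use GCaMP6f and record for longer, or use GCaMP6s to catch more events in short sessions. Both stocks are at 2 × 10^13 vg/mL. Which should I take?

My indicator also participates in what it measures, so matching it between ages won't give me a native baseline. It stands where the stimulus and fragment stood, though here the known effect is added excitability. I could mistake different susceptibility to GCaMP6s for normal ageing.

Strongly expressed in granule cells, GCaMP6s can cause generalized seizures, typically 6–8 weeks after injection, while GCaMP6f rarely does. That matters more than missed events, so I'll take GCaMP6f. Since it isn't proven harmless, I'll pilot dilutions at both ages for eleven weeks, with windows, GFP controls and 24–48 hours of weekly video-EEG, then use the lowest workable dose.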